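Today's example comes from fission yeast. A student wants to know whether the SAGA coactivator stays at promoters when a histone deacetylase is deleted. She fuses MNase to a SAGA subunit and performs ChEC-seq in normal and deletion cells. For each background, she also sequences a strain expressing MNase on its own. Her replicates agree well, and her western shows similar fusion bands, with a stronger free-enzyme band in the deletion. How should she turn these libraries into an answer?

She should divide each gene's upstream signal by the signal at its own transcription end site, taking both from the same library.

You probably wanted to divide by free MNase. But that enzyme has its own promoter, and a deletion can change both its expression and its access to chromatin. Remember the stronger band. If control signal doubles while binding stays put, log2 enrichment drops by one, and she reports that half her SAGA has left. Depth scaling does not reliably fix this. Gene ends help because, provided they are accessible and unbound, they report background cutting at exactly the enzyme dose and digestion that the promoters received.

She starts by overlaying the scaled control tracks and checking that gene ends are open and free of SAGA in her organism. Then, minding the strand, she sums the 500 bp before each transcription start site. Call that U. She sums the 500 bp centered on the end site. Call that T. She converts both to counts per million and averages her replicates, setting a minimum T where replicate ratios turn erratic.

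Now E is log2(U/T), and the change is mutant E minus wild-type E. She compares genotypes over gene sets chosen beforehand, using a Wilcoxon rank-sum test, and repeats this without end windows that overlap a neighbor's bound promoter.

What becomes of free MNase? It gets its own E, plotted alongside and never divided out or subtracted. It should be low and similar in both backgrounds, well below the wild-type fusion. If it moves as much as the fusion does, she cannot claim a binding change.

The approach fails if the deletion selectively alters accessibility at gene ends. It measures relative enrichment and can miss small changes or losses of weak cutters. It has also had little validation, so she should keep her conclusions to gene sets and check the important ones by ChIP.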